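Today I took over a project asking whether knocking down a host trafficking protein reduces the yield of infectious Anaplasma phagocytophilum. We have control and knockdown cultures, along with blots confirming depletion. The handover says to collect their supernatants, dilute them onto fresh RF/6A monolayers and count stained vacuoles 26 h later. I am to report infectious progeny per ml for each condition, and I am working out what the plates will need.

Each vacuole on the readout plate stands for one transferred infectious unit, as long as none has emptied. That stops being true at around 18 h, when vacuoles start expelling bacteria and infecting nearby cells. Following the handover could cost me something like three quarters of the count, and I cannot assume a constant loss.

I will therefore add chloramphenicol to 105 µM in all readout wells 16 h after transfer and leave it until fixation at 24 h. The source cultures must stay drug-free, because the drug would suppress the very release I want to measure.

Supernatants will go straight onto cells in duplicate twofold dilutions, since an hour in warm medium roughly halves infectivity. My yield is the mean number of DAPI- and P44-positive vacuoles per field, times the well-to-field area ratio, times the fold dilution, divided by the milliliters inoculated.

These times are known for just one strain. If I see emptied vacuoles or single-bacterium clusters, I will time release with hourly supernatant transfers and treat two hours ahead of it.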